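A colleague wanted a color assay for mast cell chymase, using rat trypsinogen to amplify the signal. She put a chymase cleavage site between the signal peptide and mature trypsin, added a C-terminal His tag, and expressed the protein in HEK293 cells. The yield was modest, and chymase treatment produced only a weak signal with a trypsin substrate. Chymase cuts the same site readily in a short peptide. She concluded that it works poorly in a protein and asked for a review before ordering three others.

It is too early to reject this site, because installing it also removed trypsinogen's acidic propeptide. Losing that segment can lower expression and cut activity after activation severalfold. Low yield together with low activity points toward the scaffold. Matching protein concentrations would not settle the matter, since equal masses can contain different amounts of activatable zymogen.

Her next construct should run signal peptide, entire native propeptide, the same chymase site, mature trypsin, and tag. The cut must expose the exact mature N-terminus, which removes the propeptide too.

She should express both versions together and record yield and activity per milligram separately. A time course with and without chymase will identify the plateau, where she can divide activated Vmax by untreated Vmax to get the signal window. N-terminal sequencing will verify the cut.

Support for this design is narrow, so the paired comparison must decide whether it helps with chymase. The restored segment can still be cut by enterokinase, and her samples must be free of that enzyme.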